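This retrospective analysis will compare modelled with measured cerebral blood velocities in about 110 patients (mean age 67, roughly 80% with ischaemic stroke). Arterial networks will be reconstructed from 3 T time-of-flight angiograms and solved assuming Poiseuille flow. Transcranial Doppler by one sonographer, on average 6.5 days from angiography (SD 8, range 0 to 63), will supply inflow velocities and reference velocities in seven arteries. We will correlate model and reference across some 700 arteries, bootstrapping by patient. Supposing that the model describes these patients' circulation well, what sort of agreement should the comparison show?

A sound model should assign higher velocities to the arteries where Doppler finds them, although both sides carry error. At a given flow, a 10% error in radius shifts velocity by roughly 20%, and Doppler readings vary with insonation angle and depth. A systematic offset is also possible if peak and cross-sectional mean velocities are not converted consistently, but uniform scaling would leave the correlation unchanged.

Could the interval between examinations hide good agreement? That would require substantial changes in arterial calibre in a sizeable share of patients. The angiogram supplies only geometry, and large-artery anatomy and plaque generally change over months to years, whereas most intervals here are under about two weeks. Flow varies faster, but inflow and reference velocities come from the same Doppler examination, so that day's blood pressure and carbon dioxide affect both. Recanalisation or a new occlusion could produce some outliers, but these should involve few of the 700 arteries. The delay should therefore add a little scatter without changing the conclusion. Bootstrapping by patient will allow for the dependence among each person's vessels.

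If the model describes these circulations well, we should see a clear positive correlation, moderate to strong, with a confidence interval well above zero. As a rough estimate, r would be 0.6 to 0.8, limited mainly by segmentation and Doppler error.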